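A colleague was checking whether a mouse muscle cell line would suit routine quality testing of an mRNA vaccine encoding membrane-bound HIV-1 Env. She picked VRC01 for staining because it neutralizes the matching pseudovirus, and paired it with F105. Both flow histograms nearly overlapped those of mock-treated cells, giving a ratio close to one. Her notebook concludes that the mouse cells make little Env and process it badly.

These stains cannot support either conclusion. Both antibodies target the CD4 binding site, which can be shielded on plentiful, cleaved Env, and neutralization does not guarantee staining. She should measure expression with 2G12 and PGT121, subtract mock throughout, and express PGT151 and each non-neutralizing antibody (F105, b6, 39F) relative to whichever marker binds. Strong PGT151 with weak non-neutralizing binding, benchmarked against cleaved and uncleaved controls, would favor keeping the line. Because this approach has had little testing, she should also check surface Env from these cells for gp120 by blot.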